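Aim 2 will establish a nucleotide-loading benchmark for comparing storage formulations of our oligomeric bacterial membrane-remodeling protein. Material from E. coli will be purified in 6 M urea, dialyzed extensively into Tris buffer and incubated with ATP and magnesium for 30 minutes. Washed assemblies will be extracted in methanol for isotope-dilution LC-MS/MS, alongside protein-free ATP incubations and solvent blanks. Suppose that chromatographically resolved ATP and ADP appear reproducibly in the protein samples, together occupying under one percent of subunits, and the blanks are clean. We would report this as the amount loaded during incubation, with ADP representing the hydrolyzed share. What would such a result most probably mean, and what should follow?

Is the signal real? I think so. Chromatographic separation argues against ADP arising from ATP fragmentation in the source. Isotope dilution corrects for ion suppression. Clean blanks make instrument carryover and ATP sticking to tubes unlikely.

But do those blanks tell me when the nucleotide arrived? No, because neither contains protein. The protein came from E. coli, where ATP is present at millimolar levels. Anything it carried through purification would appear only in the protein samples, and could do so reproducibly.

Wouldn't urea and dialysis remove it? I expect them to remove most of it. Yet large oligomers may keep some structure in 6 M urea, and reassembly can trap what remains. The signal here is below one nucleotide per hundred subunits. A tiny surviving fraction could explain all of it. Mass spectrometry is sensitive enough to see that residue.

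Does ADP prove hydrolysis during incubation? It doesn't. It could have come from the cells or formed during purification. A trace contaminating ATPase could also make it. Even with true hydrolysis, released ADP is washed away, so the retained ratio would not give the hydrolyzed share.

Could there still be some real loading? Yes, and weakly bound ATP might be lost in the washes. But washing favors tightly held nucleotide, which is also the kind that survives purification. A benchmark built on that could rank formulations by their history rather than their activity.

Where do I land? I think the result more likely reflects nucleotide carried over from E. coli than new loading, though these data cannot separate them. I would first process the same protein batch identically without added ATP. Similar levels would support carryover. If incubation adds a clear excess, I would confirm it with labeled ATP distinct in mass from the internal standards. Until then, I would report only trace protein-associated nucleotide and hold off on the loading benchmark.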